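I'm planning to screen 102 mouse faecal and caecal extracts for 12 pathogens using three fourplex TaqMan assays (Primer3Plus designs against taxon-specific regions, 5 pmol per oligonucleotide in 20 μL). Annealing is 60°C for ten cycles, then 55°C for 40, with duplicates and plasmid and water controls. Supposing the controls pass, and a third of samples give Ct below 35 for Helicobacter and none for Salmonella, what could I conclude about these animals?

My first thought is what comes through extraction with the DNA. Bile salts and faecal polysaccharides can inhibit polymerase, as can leftover ethanol, and clean plasmid controls experience none of this. A delay of a few cycles would barely matter for an established Helicobacter infection, but could hide sparse Salmonella. Amplification in a third of the samples argues against wholesale inhibition, though it doesn't clear each negative. I'd check those by spiking them with a little control plasmid.

That plasmid is also a perfect contaminating template. However, contamination sufficient to make about 34 samples positive in duplicate would probably show in the water controls too, so I think it unlikely.

Then I wonder about the cycling. Oligonucleotides at 250 nM are ordinary, and although 55°C tolerates more mismatches, a false signal still needs both primers and the probe to bind. The cycle count matters more: if acquisition starts after the first ten cycles, Ct 35 means 45 actual cycles, beyond the usual single-copy range. I'd check the numbering and confirm any such late signals, while clear, earlier curves would stand.

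I'd conclude that about a third of the samples contain Helicobacter DNA, most likely reflecting intestinal colonisation, which is common in mice. That doesn't establish disease, and it gives animal prevalence only if each extract represents a different mouse. Sequencing a few products would confirm identity. Salmonella was not detected and is probably absent, although one sampling cannot exclude low-level or intermittent shedding.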